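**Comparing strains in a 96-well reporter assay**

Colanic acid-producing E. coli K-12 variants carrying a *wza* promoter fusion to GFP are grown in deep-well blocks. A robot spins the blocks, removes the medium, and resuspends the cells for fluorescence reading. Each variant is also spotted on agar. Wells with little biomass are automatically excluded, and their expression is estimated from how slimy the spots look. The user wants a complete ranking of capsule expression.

Check what the robot is discarding, and stop filling gaps with spot scores. Cells with anchored capsule can stay suspended and be aspirated. The same variants may form unimpressive spots, because visible slime can largely represent released polymer. Both readings can therefore miss a strong expresser.

1. **Align the conditions.** Use one medium and temperature for blocks and spots, and examine exponential and stationary cultures. Poor sedimentation can be marked after a day at 30°C in LB with 0.2% glycerol, and is less likely at 37°C or without added carbon.

2. **Locate the cells.** Transfer 1 ml to a tube, read its turbidity, and spin for 10 minutes at 3,300 × g. Divide the mid-depth reading by the original. Values near one mean that most cells remain suspended. If this survives dilution and added wild-type cells pellet, viscosity is not the explanation.

3. **Rebuild the ranking.** Using samples that include suspended cells, run RT-qPCR for *wza* and the second Rcs target *rprA*. Reference both to 16S rRNA, then to the parent. Leave unmeasured variants unranked.

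4. **Quantify all the polymer.** Boil unspun culture for 15 minutes, clarify it, digest protein and nucleic acids, and dialyze. Run the sulfuric acid and cysteine assay with fucose standards, reading near 400 nm.

5. **Quantify the released share.** Centrifuge a matching unboiled sample for 30 minutes at 15,000 × g, and process only its clear upper zone in the same way. Divide its fucose by the total; the balance is cell-associated. Skip filter plates, because even unattached polymer may not cross 0.45 µm pores.

6. **Confirm the cause.** Removing *wcaJ* or *rcsB* should eliminate slime and restore normal pellets.

A modest spot does not prove high activation. This behavior has limited supporting evidence and is untested for other capsule types, so use these checks to establish it in your variants.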